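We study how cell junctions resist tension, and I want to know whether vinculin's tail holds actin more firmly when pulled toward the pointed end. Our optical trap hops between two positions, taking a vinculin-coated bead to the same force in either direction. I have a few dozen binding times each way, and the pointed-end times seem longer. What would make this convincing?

Most people would collect more events, but that would only sharpen any bias from the hops. Sudden loading may change how a bond breaks, creating a directional preference that slow pulling lacks. This is documented for only one dynein fragment, so test vinculin directly. Park the trap and move the stage both ways, loading from zero at 5–6 pN/s. At each force, multiply the measured loading rate by the rupture-force probability density and divide by the fraction still attached. Overlay these detachment rates on your hop rates, direction by direction. If they differ, report that the preference depends on protocol.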